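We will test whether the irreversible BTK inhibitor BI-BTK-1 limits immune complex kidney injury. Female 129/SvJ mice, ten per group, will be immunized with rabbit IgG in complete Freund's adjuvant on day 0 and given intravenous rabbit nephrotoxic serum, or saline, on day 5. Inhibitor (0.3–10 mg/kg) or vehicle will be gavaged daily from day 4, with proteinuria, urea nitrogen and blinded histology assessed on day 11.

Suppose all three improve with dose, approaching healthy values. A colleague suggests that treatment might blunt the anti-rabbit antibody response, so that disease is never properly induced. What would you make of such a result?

The colleague's suggestion has a real basis. Injury in this model depends partly on mouse antibody binding to rabbit IgG planted in the glomeruli, and BTK transmits B cell receptor signals. Treated and vehicle mice receive the same immunization and serum, but that does not guarantee the same amount of mouse antibody in the kidney.

The question is how large that difference could be. To account for nearly healthy proteinuria, urea nitrogen and histology by itself, the inhibitor would probably have to remove most of the anti-rabbit response. Yet priming proceeds for four days without drug, in a powerful adjuvant. Responses with strong T cell help are relatively tolerant of reduced BTK activity, and cells that have become antibody secretors depend little on it. Class switching and expansion continue after day 4, so somewhat lower titers are plausible, especially at the top dose, but near abolition is unlikely. The injected rabbit antibody will also bind the glomeruli regardless of treatment.

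By contrast, the drug is present throughout the period when deposited antibody engages Fc receptors on macrophages and other myeloid cells. BTK helps transmit those signals, so inhibition offers a direct route to substantial protection even with immune complexes in place. Dose dependence fits either mechanism and does not distinguish them.

The result would therefore support the conclusion that BI-BTK-1 limits immune complex kidney injury, most likely by suppressing the inflammatory response to deposited antibody, with failed induction the less likely explanation. Day 11 serum anti-rabbit IgG titers and glomerular staining for rabbit and mouse IgG would confirm this using the same animals, and should show largely preserved antibody and deposits despite reduced injury. Because dosing begins before the nephrotoxic serum, the claim should be prevention of injury, and reversal of established nephritis would require a later start.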